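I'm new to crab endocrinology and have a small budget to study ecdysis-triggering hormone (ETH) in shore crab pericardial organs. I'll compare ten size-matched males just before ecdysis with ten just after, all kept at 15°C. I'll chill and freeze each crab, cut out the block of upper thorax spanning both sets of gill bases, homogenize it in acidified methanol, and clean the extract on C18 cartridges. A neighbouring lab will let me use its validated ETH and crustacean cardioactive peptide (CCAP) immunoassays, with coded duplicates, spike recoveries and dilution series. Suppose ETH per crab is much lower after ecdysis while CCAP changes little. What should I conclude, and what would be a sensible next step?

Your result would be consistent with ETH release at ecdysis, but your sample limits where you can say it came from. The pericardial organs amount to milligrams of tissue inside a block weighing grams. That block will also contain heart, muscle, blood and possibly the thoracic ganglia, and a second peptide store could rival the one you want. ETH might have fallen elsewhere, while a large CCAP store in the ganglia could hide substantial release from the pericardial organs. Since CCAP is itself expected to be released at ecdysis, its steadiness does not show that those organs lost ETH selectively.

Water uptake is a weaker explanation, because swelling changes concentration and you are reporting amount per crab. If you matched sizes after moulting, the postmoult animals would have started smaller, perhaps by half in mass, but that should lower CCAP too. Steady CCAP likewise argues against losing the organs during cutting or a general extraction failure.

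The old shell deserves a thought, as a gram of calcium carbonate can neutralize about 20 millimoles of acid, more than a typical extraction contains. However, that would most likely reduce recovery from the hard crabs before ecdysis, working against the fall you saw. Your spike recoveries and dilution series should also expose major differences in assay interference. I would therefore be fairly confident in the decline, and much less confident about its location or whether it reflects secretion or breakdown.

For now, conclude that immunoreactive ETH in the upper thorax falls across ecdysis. Could that fall simply reflect how much of the organs reached the tube? Here it should not, because you freeze the animal and take the whole surrounding region at both stages. Nothing has to be teased free, so fine branches cannot be selectively left behind. You can reasonably treat the decline as a real loss of stored hormone, consistent with release, while leaving its exact source open.

That leaves location and secretion competing for a small budget. Locating the store by dissection would depend on a beginner recovering milligrams of nerve equally well before and after a moult. Testing secretion needs only a syringe and your neighbour's assay, and it is informative whichever tissue supplies the peptide.

Run the block comparison as designed, matching crabs on premoult width. Then measure ETH in haemolymph at closely spaced stages before, during and after shedding. A pulse coinciding with the loss from the tissue would support release, whereas flat levels would leave breakdown or a missed brief peak to consider.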